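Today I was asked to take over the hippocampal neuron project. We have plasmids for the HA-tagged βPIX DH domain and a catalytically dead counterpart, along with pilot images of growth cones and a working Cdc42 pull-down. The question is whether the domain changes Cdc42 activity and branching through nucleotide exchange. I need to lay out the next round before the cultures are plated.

I should add a tag-only control and judge both fragments against it. That matters more than anything else here. Active myosin II keeps Dbl-family exchange factors (GEFs) suppressed by gripping their DH domains. My dead fragment could take their place on myosin and let them activate Cdc42. With the mutant as reference, I might call a real response nothing.

First I'll write out everything the fragment binds. Soaking up substrate or an activator should push activity down, whereas soaking up an inhibitor should push it up.

Next come the pull-downs, for Rac1 as well as Cdc42. I expect mainly Cdc42 in neurons, though Rac1 can respond in fibroblasts. I'll divide each pulled-down band by its total, then by the tag-only ratio. Comparable rises at equal HA signal would point away from fragment catalysis. Branching gets the same reference. All dishes need identical growth factor exposure and harvest timing, since nerve growth factor can briefly separate myosin from βPIX in roughly ten minutes.

To see displacement, I'll immunoprecipitate endogenous βPIX using an antibody directed outside DH, then probe for myosin IIB. The myosin-to-βPIX ratio should fall. Sister cultures will get blebbistatin, initially 50 µM for 30–60 minutes, to release GEFs without any fragment.

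Even then, the arrow could run backward. Active Cdc42 loosens this complex, apparently via PAK1 and myosin heavy chain phosphorylation. I'll see whether displacement survives dominant negative PAK1, and whether GEF depletion weakens activation. A single ineffective knockdown won't settle it, because several GEFs may be freed.

Support for this model is thin and other labs get mixed results, so these checks must decide whether it fits our neurons. Other mechanisms remain possible. I wouldn't count on it where little GEF sits on myosin, or for a full-length dead protein, which can be dominant negative through its other domains.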